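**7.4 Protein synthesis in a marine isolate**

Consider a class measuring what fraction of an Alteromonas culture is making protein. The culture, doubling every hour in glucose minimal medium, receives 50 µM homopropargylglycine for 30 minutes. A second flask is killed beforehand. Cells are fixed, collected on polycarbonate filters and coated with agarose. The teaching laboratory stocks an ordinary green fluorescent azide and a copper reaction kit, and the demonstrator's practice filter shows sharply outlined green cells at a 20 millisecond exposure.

Agarose, membrane background and the modest efficiency of ordinary azide matter when cells contain very little label, as in deep seawater given nanomolar additions. Such samples need clicking with picolyl azide before embedding, followed by transfer to gelatine-coated glass. These cells, however, grew rapidly with abundant label and are visible in milliseconds, so background will not conceal them. Click the coated filters with the stocked azide, wash, stain with DAPI and image on the membrane. Set the threshold from the killed culture, and divide the number of doubly stained cells by the DAPI count.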